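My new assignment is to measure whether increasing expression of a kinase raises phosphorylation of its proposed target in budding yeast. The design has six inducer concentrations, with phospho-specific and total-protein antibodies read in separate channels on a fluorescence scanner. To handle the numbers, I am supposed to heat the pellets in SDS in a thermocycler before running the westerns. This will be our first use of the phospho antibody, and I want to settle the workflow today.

Ordinarily I'd heat everything and trust the ratio of the two channels, but a healthy total-protein signal cannot tell me whether the phospho signal survived extraction. For Cdc34 serine 97, hot SDS extraction leaves no phospho band even with fluoride and EDTA, while glass-bead lysis yields one. The heating is possibly responsible. My target could likewise read zero at every dose, however good the scanner.

Before filling a plate, I'll divide a fully induced culture. Half goes through the thermocycler. Half gets pelleted cold, frozen in liquid nitrogen and beaten with 0.5 mm glass beads, for about three one-minute bursts, in Triton buffer with NaF, EDTA and protease inhibitors. That half stays unheated through loading. I'll scan equal protein in both channels and check any band against excess unphosphorylated target and a site mutant, if viable.

Two empty lanes would send me to a phosphorylated standard. A specific band that is stronger with beads commits the series to beads. If hot SDS matches or beats it, I'll keep the thermocycler for its quick inactivation of phosphatases.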